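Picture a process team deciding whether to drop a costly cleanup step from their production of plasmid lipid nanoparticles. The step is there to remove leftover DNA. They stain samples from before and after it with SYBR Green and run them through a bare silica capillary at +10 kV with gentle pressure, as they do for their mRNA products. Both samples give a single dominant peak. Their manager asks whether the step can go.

Before you answer, ask where leftover plasmid would appear. It would sit right under the particles. They pick up the stain too, and their mobility nearly matches that of DNA. Free mRNA resolves under these conditions, which is why everyone trusts them, but a plasmid sample can look clean while carrying plenty of loose DNA.

So change two things. Shut down electroosmotic flow with a dynamic neutral coating, and flip the voltage to about −10 kV, keeping 0.6 psi forward. With a 50 µm, 40 cm capillary and the detector at 30 cm, you should see loose plasmid around two to three minutes and particles from about four.

This has been tried on few formulations, so convince yourselves. Added plasmid should raise the first peak in proportion, and breaking the particles with propanol should move signal into it.

Then read intact and fully disrupted aliquots against matrix-matched standards, allow for dilution, and divide free by total. Compare that fraction before and after cleanup. Now you can tell the manager what the step achieves.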